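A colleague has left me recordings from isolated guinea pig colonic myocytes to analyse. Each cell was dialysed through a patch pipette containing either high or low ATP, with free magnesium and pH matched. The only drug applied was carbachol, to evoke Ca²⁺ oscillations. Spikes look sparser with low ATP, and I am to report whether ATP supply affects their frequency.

Oscillations can be suppressed by reactive oxygen species as well as by ATP shortage, and oligomycin can cause both. Had it been used, I would measure oxidants and try a mitochondrial antioxidant, particularly since reports of that effect conflict. But these cells received only carbachol, and ATP was varied directly through the pipette. Nothing blocked the synthase, so the straightforward comparison stands.

I will count spikes per minute, average by animal and condition, and report the difference with a confidence interval. Reliably slower spiking with low ATP will mean that supply matters here.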